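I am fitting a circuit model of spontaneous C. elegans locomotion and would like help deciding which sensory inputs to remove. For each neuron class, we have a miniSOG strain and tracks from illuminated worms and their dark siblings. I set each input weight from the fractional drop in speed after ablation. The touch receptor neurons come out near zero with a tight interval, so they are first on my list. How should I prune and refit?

Keep the touch input until you know whether that strain's dark animals crawl normally. Your weights measure what illumination adds, but miniSOG in touch neurons can impair locomotion beforehand. An important input could therefore receive a very precise weight of zero. The defect has not appeared consistently across labs, and its mechanism, size and reach to other cells are unsettled, so test each strain you use.

1. Collect data where the contribution is visible. For touch neurons, use hermaphrodites on food, protected from vibration, stray light and temperature drift. Start with 30 minutes of settling and 15 of recording. Males and worms off food can conceal the lethargy.

2. Run carriers and background-matched noncarriers with and without illumination. Include a mec-4 loss-of-function mutant as a slow reference. Measure crawling, since a passed touch test does not establish normal locomotion.

3. Fit speed with plate and day accounted for, and obtain confidence intervals for three quantities. The decisive one is T, dark carriers minus dark noncarriers. The light effect, L, is illuminated noncarriers minus dark noncarriers. The added ablation effect, A, is illuminated carriers minus dark carriers, minus L.

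4. If T is clearly negative, mark the weight as undetermined. Do not substitute T for it, because the insertion or background could explain that deficit. Remeasure with independent or lower-expression lines.

5. If both carrier groups match noncarriers and the mutant is slow, the small weight is credible. Wherever T and L are both negligible, your existing sibling estimate is valid for the conditions tested.

6. Verify proposed deletions by reversible ACR1 silencing. Supply retinal, compare 520 nm with 630 nm light, include retinal-free and nonexpressing controls, and check that strain's baseline as well.

Then remove only the inputs whose nulls survive, and refit using A. Vary undetermined weights over a plausible range to see which predictions depend on them.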